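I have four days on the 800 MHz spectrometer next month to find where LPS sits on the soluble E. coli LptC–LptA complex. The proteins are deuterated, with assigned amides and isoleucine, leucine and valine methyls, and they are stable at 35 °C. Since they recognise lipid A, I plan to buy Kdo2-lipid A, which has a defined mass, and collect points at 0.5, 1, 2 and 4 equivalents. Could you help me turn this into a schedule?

The most useful change is to your order: start with smooth LPS. Kdo2-lipid A is a deep-rough form, and its defined mass helps little if it disperses poorly. Occupancy depends on free, accessible ligand, so four equivalents could leave your spectra unchanged, even with detergent. Smooth LPS also carries lipid A, while its O-antigen improves dispersal in water.

Before the session, obtain a preparation cleared of protein, nucleic acid and capsular polysaccharide. Put it and the complex in the same detergent-free buffer, such as 50 mM phosphate, pH 8, with 150 mM NaCl. Plan additions by mass because chain lengths vary. The approach rests on a single laboratory-purified serotype, so try any commercial batch in a short pilot.

On day one, record amide and methyl TROSY references at 35 °C, then add LPS to 0.1 mg/mL. Divide each peak's intensity by its reference value now and after every addition.

On day two, step through 0.2 and 0.4 mg/mL. Around this range, some proteins lose signal throughout a domain, probably by attaching to micelles. If that happens, stop adding. You will have identified a binding domain, and lower doses may still give no map.

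On day three, provided intensities hold, collect good spectra at 0.8 mg/mL. Move towards 2 mg/mL if shifts are weak. They are unlikely to saturate, and total LPS cannot give you a Kd.

On day four, add unlabelled complex to carbon-13-labelled LPS, if available. Binding through lipid A is supported if a new upfield acyl methyl signal appears while O-antigen signals stay unchanged.

Afterwards, calculate √(ΔδH² + (0.14ΔδN)²) for the amides and select those above twice the standard deviation, possibly only 0.02 ppm. Tabulate lost peaks separately. Plot perturbed amides and methyls on the entire complex, including the interface. Where they cluster, you can claim a binding region, though the exact pose will remain open.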